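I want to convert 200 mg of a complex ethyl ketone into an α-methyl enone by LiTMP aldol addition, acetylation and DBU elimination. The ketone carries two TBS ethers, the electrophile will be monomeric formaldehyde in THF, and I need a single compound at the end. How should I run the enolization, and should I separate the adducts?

You would be relying on a late step to remove differences created earlier, which can fail if different intermediates lead to different products. In this sequence, enolizing above −30 °C can give about 3:1 E/Z, probably because it produces a different set of aldol diastereomers.

That requires an alkene with two possible geometries. Formaldehyde gives you a terminal methylene, with two hydrogens on the β-carbon, so no E or Z form exists. Both adducts lose their new stereocentre on elimination and become the same enone.

Choose the enolization conditions simply for clean conversion, starting with 2 equivalents of LiTMP in THF at −78 °C and warming as needed. Add the formaldehyde cold, pool the adducts, acetylate, and follow the DBU elimination by TLC.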